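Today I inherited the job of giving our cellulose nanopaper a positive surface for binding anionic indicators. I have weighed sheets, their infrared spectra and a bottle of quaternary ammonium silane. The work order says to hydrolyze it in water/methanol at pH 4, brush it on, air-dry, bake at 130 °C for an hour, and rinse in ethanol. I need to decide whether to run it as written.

Anyone's first choice would be pH 4, and I see no reason to depart from it. I would worry if the cellulose were washed before curing, since silane that has barely condensed can rinse away. Then I would react near pH 8 for a day and accept some aggregates. But my sheets are baked before their first rinse, so the silane stays put while heat fixes it. I will follow the order, then compare a rinsed sheet's alkyl bands with its original spectrum to confirm retention.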